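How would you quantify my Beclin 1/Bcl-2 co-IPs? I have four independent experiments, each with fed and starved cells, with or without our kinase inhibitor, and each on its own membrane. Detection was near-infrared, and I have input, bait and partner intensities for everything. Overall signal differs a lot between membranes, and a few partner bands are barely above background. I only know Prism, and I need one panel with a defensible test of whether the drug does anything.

I'd calculate partner divided by bait for each IP lane, take the log2, and run a two-way repeated-measures ANOVA matched by experiment. The ratio corrects for bait recovery, while logging and matching handle the membrane differences.

- Subtract local background consistently. Check the inputs separately, since a change in partner abundance could mimic altered binding.
- Make a Grouped table with fed and starved as rows, vehicle and inhibitor as columns, and one subcolumn per experiment. Choose matching for both factors. Don't set each control to 1, which hides its variability.
- Starvation normally releases Beclin 1 from Bcl-2, so confirm that drop in your vehicle lanes. An inhibitor that blocks release could leave more complex in starved cells without changing fed ones, and the drug main effect would dilute that by averaging the two.
- Use the interaction as your primary test, since it asks whether the drug changes the starvation response. Also report the main effect, which picks up a shift in both states. Add Šídák comparisons of drug versus vehicle in fed and starved cells.
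- Keep the faint bands, because dropping them biases the result. If any are indistinguishable from background, assign a consistent floor based on blank-region noise, and check that halving or doubling it leaves the conclusion intact. If it doesn't, rerun those experiments with more material.

For the panel, plot all four conditions as log2 ratios, with one symbol per experiment and lines joining each vehicle and drug pair. Report the drug effects as fold changes with 95% confidence intervals by raising 2 to each difference and its limits. With four experiments, a wide interval spanning 1 means the result is inconclusive.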